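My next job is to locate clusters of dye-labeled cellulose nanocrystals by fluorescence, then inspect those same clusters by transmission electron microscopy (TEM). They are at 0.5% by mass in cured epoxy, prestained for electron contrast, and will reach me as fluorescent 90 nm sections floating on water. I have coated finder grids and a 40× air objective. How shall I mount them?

I'll be going from water to vacuum while relying on positions, which makes me think about drying. Surface tension can haul small objects across a support and bunch them. Nanocrystals mapped in a droplet lose their arrangement that way, hence the practice of depositing them in 1% gelatin.

But that requires crystals that can move independently. Mine are locked in solid resin, and the water merely carries the slice. Even if a whole section slides as it settles, every cluster keeps its neighbors. There are no loose crystals for gelatin to hold.

Ordinary section mounting will do. I'll pick the sections up on finder grids, wick off the water and let them dry. Then I'll record fluorescence and grid landmarks, and return to those places in the TEM.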